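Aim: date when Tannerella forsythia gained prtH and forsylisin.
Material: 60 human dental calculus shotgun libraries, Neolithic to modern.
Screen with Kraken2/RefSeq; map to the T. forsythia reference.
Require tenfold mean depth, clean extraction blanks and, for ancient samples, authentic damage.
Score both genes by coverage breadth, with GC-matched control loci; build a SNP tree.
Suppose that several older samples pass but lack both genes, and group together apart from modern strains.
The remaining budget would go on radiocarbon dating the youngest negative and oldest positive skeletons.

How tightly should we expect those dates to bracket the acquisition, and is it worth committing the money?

Radiocarbon would usually place each skeleton within a century or a few, so the harder issue is what the negative samples represent. Tenfold depth and GC-matched controls make chance dropout of both genes unlikely. Clean blanks and authentic damage argue against laboratory or modern contamination. None of those establishes that the ancient organism was T. forsythia.

The mouth contains other Tannerella species, including T. serpentiformis, and ancient mouths may have held relatives absent from RefSeq. Kraken2 can assign their reads to the nearest represented species, and mapping to a single reference will then recruit them across conserved regions. An abundant relative could pass your depth threshold, carry genuine damage, cover conserved control loci and lack both virulence genes. It would also group apart from modern strains in the SNP tree. Your supposed result is therefore just what a different species could produce, in which case the dates would say nothing about gene acquisition.

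Even with the species confirmed, the bracket would be weak. The oldest positive shows that the genes were present by that date. The youngest negative only shows that a lineage without them still existed, and it could have coexisted with carriers for millennia. Because the negatives form their own group, they may be a sister lineage that was later replaced, or one that lost the genes. Any gain would belong on a branch of the tree, potentially long before either person lived, and the two genes need not have arrived together.

I would hold the money and first establish identity from the existing reads, mapping competitively against all available oral Tannerella genomes and comparing genome-wide breadth and divergence with the positives. If the negatives show patchy coverage and identity below roughly 95%, allowing for damage, treat them as another taxon and drop the paired dating. If they are convincingly T. forsythia, date the oldest positive for a minimum age, and pay for the negative only as a calibration point for the tree.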